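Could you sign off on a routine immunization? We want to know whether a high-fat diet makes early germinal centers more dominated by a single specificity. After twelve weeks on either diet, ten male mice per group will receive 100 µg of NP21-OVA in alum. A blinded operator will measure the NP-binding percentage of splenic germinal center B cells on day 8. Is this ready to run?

One thing concerns me: both groups face a single test whose outcome is nearly forced. When conditions decide the result that firmly, real differences between subjects go unrecorded. Detergent tests of membrane attachment have this weakness. In the cold, even loosely held proteins stay insoluble, and at body temperature even tightly held ones dissolve, so differences emerge only in between.

Here the forcing comes from the 21 NP groups on each OVA, which leave OVA-specific cells barely represented even on normal chow. Whether diet affects competition is an open question, but this design would tend to say no either way.

Before starting, reduce the hapten density so that there is a contest to measure. Prepare batches near three and nine NP per OVA, and pilot them in chow-fed mice. You want OVA binders ahead with one and NP binders ahead with the other, with the minority easy to count. Then test both diets with each, staining for OVA as well as NP, and compare the ratio per mouse. Conclude that diet increases dominance only if it widens the lead in both directions.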